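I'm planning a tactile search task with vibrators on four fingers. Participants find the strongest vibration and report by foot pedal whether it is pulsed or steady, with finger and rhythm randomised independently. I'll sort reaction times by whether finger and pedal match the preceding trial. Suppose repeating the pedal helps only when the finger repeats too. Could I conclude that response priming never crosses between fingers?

Your "never" would rest on a single interval between cause and effect. An influence that lasts several trials need not keep the same boundaries throughout, and sampling it once cannot show whether they change.

In visual search, a repeated response can help only at the same position one trial later, yet help elsewhere after two or more. The evidence is thin and the mechanism unknown, so for touch this is only a suspicion. If it holds, your sorting would average away the older benefits, and the fingers would seem more independent than they are.

You could claim specificity for the preceding trial alone. To go further, code pedal matches and finger relations for lags one to about eight, before excluding any trials, and fit them together in a mixed regression. Test the different-finger benefit at lag one and over an older window chosen in advance, then test their difference. Also compare, by AIC, models in which priming reaches all fingers equally, stays on one, or declines with separation. Say that it stays on one finger only if both the immediate and the older estimates exclude a meaningful benefit elsewhere.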